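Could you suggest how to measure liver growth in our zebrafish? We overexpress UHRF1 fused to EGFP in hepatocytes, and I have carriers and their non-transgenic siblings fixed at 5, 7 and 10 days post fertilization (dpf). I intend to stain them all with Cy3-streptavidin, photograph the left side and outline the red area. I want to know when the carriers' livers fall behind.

Photograph EGFP too, because you will need it to outline the carriers. Streptavidin detects endogenous biotin, and UHRF1-overexpressing livers lose staining between 5 and 7 dpf while sibling livers keep it. Red outlines would exaggerate shrinkage or miss existing livers entirely.

1. Skip peroxide bleaching and confirm that EGFP survives processing. Use anti-GFP if it does not.
2. Stain both genotypes together and image both channels at every age.
3. In 5 dpf carriers, trace each left lobe independently in each channel, excluding gut and yolk. Calculate d = ln(EGFP area / Cy3 area).
4. Check that the confidence interval for exp(mean d) stays close to one relative to the deficit you want to detect, and that d is unrelated to size.
5. If so, trace EGFP in carriers and Cy3 in siblings throughout. Otherwise, use histological sections or an independent reporter in both groups.

Later agreement is an assumption, so inspect some older livers anatomically. Report projected left-lobe area, state each group's label, and score lost staining separately.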